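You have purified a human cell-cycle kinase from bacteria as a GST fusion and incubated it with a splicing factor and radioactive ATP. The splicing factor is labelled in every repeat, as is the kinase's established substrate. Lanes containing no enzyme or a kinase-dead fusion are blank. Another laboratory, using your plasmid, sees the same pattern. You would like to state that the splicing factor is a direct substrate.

**Question 1. Do these observations establish that the kinase itself recognises the splicing factor?**

No. A GST-fusion preparation can phosphorylate proteins that the untagged enzyme does not, while behaving normally on its established substrate. The positive control therefore shows only that the enzyme works. The dead mutant loses genuine and tag-enabled activity alike, and the other laboratory shares your construct, along with any artefact. Evidence for this effect comes from one kinase, so its frequency is unknown and you must test your own.

**Question 2. Which experiment would decide the matter?**

The essential move is to remove the tag and retest both substrates together. Split one batch, cleave one half, and remove free GST and protease. Mock-treat the other half, and confirm cleavage and integrity on a stained gel. Add a version with a small tag, ideally also one from another host.

Assay every form on both substrates at matched molar concentrations, times and exposures, retaining the dead control. Titrate the enzyme to find the linear range, then calculate for each form:

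R = (splicing factor signal − background) / (established substrate signal − background).

A general loss of activity leaves R unchanged, whereas altered specificity shifts it. If another kinase is known to modify the site, titrate it alongside. Test the splicing factor in its native complex too.

**Question 3. How should each outcome be reported?**

Similar ratios with an inactive dead mutant support direct phosphorylation in vitro, which you report with its relative efficiency. If cleavage removes only the splicing factor signal, report activity dependent on the tagged preparation, remembering that a more sensitive assay might detect a weak remainder. If both signals vanish, suspect enzyme damage. For now, write that the GST-fusion preparation phosphorylated the protein and that tag independence is untested. None of these outcomes demonstrates a role in cells.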